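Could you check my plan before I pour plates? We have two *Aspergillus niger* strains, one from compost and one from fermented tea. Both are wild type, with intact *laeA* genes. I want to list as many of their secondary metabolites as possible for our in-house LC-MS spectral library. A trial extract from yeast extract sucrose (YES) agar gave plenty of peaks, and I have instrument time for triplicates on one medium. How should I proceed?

Most people would start with YES agar because it supports abundant production, and here that is the right choice.

YES causes trouble when a regulatory mutant is compared with its parent. On YES, *A. niger* lacking LaeA still makes asperrubrol, atromentin and JBIR86, although it needs LaeA to make them on Czapek yeast autolysate agar. Your strains are both wild type and you want an inventory, so there is no mutant phenotype to hide. Go ahead as planned.

1. Prepare one batch of your usual YES agar, and record the yeast extract brand and lot.
2. Inoculate three plates per strain with similar amounts of spores. Keep an uninoculated plate as a blank.
3. Incubate all plates for seven days at 25 °C in darkness. This is a workable time, though it may not be the best for every compound.
4. Cut three plugs from each plate, sampling the same colony positions each time, and pool them in one vial per plate.
5. Extract the plugs with ethyl acetate, dichloromethane and methanol in a fume hood. Transfer the liquid, dry it, redissolve the residue in methanol and filter it.
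6. Run the extracts and the blank by LC-MS, collecting accurate masses and fragmentation spectra.
7. Remove features that come from the blank, and group adducts and isotope peaks so that each compound is counted once.
8. Match the reproducible features to standards or reference spectra, and mark identifications made without a standard as tentative.
9. Enter each compound in the library with its strain, retention time and growth conditions.

Describe any missing compound as undetected under these conditions, since no single medium draws out everything a fungus can make.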